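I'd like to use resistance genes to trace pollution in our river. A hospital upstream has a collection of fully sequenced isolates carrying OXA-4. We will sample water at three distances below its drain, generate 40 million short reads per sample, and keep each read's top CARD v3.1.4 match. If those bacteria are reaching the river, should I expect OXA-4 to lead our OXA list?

You will be comparing names given to whole genes with names given to fragments. These can disagree even when the DNA is identical, because a fragment fits a truncated reference just as well as the complete one from which it was cut. If the two have different names, the signal can end up under either.

In your release, OXA-33 and OXA-140 are truncated copies of OXA-4. Expect reads from OXA-4 to scatter across the family, possibly leaving very few under the correct name. You could then clear the hospital because the river seems to hold different genes.

Put both datasets on the same footing first. Align the river's top-hit references against the OXA-1 family and merge those contained in OXA-4, treating it as the candidate instead of defaulting to the better-known OXA-1. Assemble each sample, check that the complete gene distinguishes the allele, and map reads back for even coverage and agreement at the distinguishing bases. Environmental bacteria can carry the same allele, so compare the assembled gene and its flanks with the hospital sequences before suggesting a source.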